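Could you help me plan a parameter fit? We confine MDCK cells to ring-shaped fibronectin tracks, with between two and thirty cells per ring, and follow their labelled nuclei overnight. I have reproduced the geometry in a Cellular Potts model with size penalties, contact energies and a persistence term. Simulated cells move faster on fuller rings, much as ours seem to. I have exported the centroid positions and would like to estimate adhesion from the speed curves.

The standard route is to tune contact energy until the curves overlap, but that fit may reward impossible behaviour. Size penalties do not hold a Potts cell together. On a packed track, a driven cell can break up and filter through the one ahead, while its centroid appears to overtake normally. Your adhesion estimate could end up describing how easily cells leak through each other.

I would postpone the fit and work in this order.

1. Replay the fullest rings with individually coloured cells. At each occupancy, calculate the proportion of labels forming more than one connected patch.
2. Simulate all occupancies again with splitting prohibited as the only change. This is the decisive comparison, because the slope may change sign.
3. Put one constrained cell on an empty ring and confirm that it moves realistically, adjusting propulsion if needed. Repeat the comparison across your intended fitting range, since it is not established which settings are safe.

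If the acceleration and the breakage disappear together, regard the original agreement as spurious. Fit only intact cells, and require them to reproduce directional persistence as well as speed.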